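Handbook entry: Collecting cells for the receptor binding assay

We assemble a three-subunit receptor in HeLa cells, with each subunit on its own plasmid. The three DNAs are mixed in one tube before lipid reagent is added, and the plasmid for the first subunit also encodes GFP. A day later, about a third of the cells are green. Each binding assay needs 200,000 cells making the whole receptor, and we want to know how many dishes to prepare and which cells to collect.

Two of the three plasmids have no reporter, so green says too little about them. Lipofection can deliver thousands of copies per cell, yet only about half of expressing cells may detectably express all three plasmids.

1. Add distinguishable reporters to the other two plasmids, because each needs its own evidence of expression. Avoid any channel used by the ligand.
2. Transfect each plasmid alone, so that you can compensate for spectral overlap.
3. Prepare three controls, each omitting one plasmid. Set each threshold on the control lacking that reporter, which shows its true background.
4. Sort live singlets above all three thresholds, and reanalyze some to confirm purity. Record any-positive and triple-positive fractions separately.
5. Pilot fixed total DNA against a full dose of each plasmid, comparing triple-positive yield, geometric mean intensity and toxicity. Extra DNA tends to harm cells without improving co-expression.
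6. Divide 200,000 by the triple-positive cells recovered per dish to get the number of dishes.

The one-half figure rests on narrow evidence, so plan from your own pilot.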